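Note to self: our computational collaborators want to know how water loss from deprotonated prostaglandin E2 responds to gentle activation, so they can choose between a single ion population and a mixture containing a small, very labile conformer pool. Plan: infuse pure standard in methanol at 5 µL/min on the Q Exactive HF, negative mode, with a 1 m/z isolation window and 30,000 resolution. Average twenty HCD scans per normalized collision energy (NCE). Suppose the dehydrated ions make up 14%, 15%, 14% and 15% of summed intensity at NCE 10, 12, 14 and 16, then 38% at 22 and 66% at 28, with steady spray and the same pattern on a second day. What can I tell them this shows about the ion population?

A flat 14 to 15% followed by a steep rise looks like a labile pool that is used up early, with a sturdier majority breaking later. That reading requires the first four settings to have delivered increasing activation, so follow the ions through the instrument.

Steady spray and a second day make drift unlikely. Methanol can form adducts, and prostaglandin E2 can dehydrate in the vial or source, but the narrow window around m/z 351 excludes both adducts and preformed 333. The resolution easily separates precursor from product, and averaging only reduces noise. The water is therefore probably lost after isolation.

The C-trap and HCD cell do more than apply the energy you request. They move and capture ions using voltage offsets and nitrogen collisions, which can themselves dehydrate a fragile beta-hydroxy ketone. A single population could thus show a constant background loss.

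Then there is the conversion of NCE into volts. It scales with precursor mass, so these settings mean small offsets for a light, singly charged ion, while the cell needs some minimum offset to admit ions at all. If the software enforces a floor, NCE 10 through 16 could be the same experiment performed four times. That would reproduce perfectly tomorrow, and it fits such a flat stretch followed by a sharp rise. I cannot establish that floor from these numbers, but they do not exclude it.

Tell them that water loss is about 15% at the lowest settings and rises by NCE 22, and that this does not distinguish one population from two. They should not fit the plateau as a conformer fraction. Before sending an energy axis, check the HCD offset actually applied at each setting, and collapse identical offsets into one point. I am very sure the data leave their question open, and moderately sure that the plateau comes from the instrument's minimum activation.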